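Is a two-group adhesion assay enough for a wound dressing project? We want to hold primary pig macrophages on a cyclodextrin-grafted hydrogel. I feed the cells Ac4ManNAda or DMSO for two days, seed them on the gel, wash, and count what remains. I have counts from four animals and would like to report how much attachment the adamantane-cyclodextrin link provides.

Only one of your groups spent two days with adamantane, and that exposure may itself make macrophages stickier. In RAW 264.7 cells, 400 µM Ac4ManNAda for 48 hours increases CD11b and dish adhesion, with CD86 and F-actin rising about as much as with LPS. Your subtraction would count any such activation as linkage. The evidence is limited to that mouse line, so test your pig cells directly.

Most importantly, divide each animal's labeled cells among ungrafted gel, grafted gel, and grafted gel preblocked with amantadine. Grafted minus ungrafted retention estimates recognition, and blocking should substantially shrink that gap. Labeled minus DMSO retention on ungrafted gel estimates activation.

Next, without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc at five times your labeling dose, and dose-matched Ac4ManNAc. Use 100 ng/mL LPS for 24 hours as a benchmark, and test your stock for endotoxin. Divide CD11b, CD86 and phalloidin fluorescence by the vehicle values. If the free tags raise them and the control sugars do not, adamantane is implicated. A negative Griess assay won't settle this, because the activation can occur without nitric oxide.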